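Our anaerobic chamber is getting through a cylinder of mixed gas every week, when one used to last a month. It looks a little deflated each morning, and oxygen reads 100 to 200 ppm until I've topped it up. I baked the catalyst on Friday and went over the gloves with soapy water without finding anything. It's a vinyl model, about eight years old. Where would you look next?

I'd look at the airlock door seals next, especially the inner one, then the sleeves, cuffs and vinyl seams. Overnight deflation with that much gas use points to a leak, and the catalyst is probably fine.

The quickest way to find it is with a handheld combustible gas sniffer that responds to hydrogen. Add mixed gas until the gloves stand out, then move the probe slowly around the doors, the joint between bag and airlock, the cuffs, the large equipment port and the cable feedthroughs. Finish with the seams, corners and floor edges, where old vinyl cracks. Soapy water also works, but needs that extra pressure.

To test the airlock, pull a partial vacuum with both doors shut, stop the pump and watch for 15 minutes. If the vacuum fades and the bag shrinks, the inner door is leaking. If it fades and the bag holds, suspect the outer door or valves. Clean the gaskets, adjust the latches and replace any seal that is flattened or cracked.

If the airlock holds, inflate the bag, shut off the gas, mark its height and leave it overnight at a steady temperature. Repeat with the sleeves tied off near the shoulders, since slower sagging places the leak in a sleeve or cuff. Retape loose cuffs and ports, reseal feedthroughs, and patch holes with the manufacturer's vinyl repair kit after cleaning the surface. Vinyl tape will do temporarily.

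Check the supply too, as a second leak there could add to the bill. Close the cylinder with the line pressurized and the airlock idle, and soap the fittings if the gauge falls.

If you still find nothing, look under the floor mat for punctures. Stiff vinyl with several failing seams is better replaced, and you can usually keep the frame and airlock. Meanwhile, top up before leaving and keep sensitive cultures in sealed bottles, since hydrogen may run too low overnight for the catalyst to keep up.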